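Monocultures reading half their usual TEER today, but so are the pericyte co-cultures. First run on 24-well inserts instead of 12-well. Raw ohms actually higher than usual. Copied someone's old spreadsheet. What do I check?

Check the membrane area in that spreadsheet. A 12-well insert is about 1.12 cm² and a 24-well insert about 0.33 cm², so the same barrier should give roughly 3.4 times the blank-subtracted ohms. Higher raw readings are expected, and both groups halving together points to calculation or measurement.

Work one well by hand: subtract the blank, then multiply by the manufacturer's stated area. For example, 1,000 Ω·cm² means about 890 net ohms on the old inserts and 3,030 on the new ones.

- If your answer is normal, fix the sheet. Leaving 1.12 in place would inflate TEER, so look for a smaller area, such as 0.143 cm² for 96-well inserts, area applied twice, or a stray cell reference.
- If the blank is inherited, replace it with a coated, cell-free 24-well insert in the same medium, subtracted once. This matters most with low-resistance cells.
- If TEER is still low, recheck the electrode position and immersion, using about 0.2 mL above and 0.8 mL below at your usual reading temperature.

Recalculate an old run too, bearing in mind that chopstick electrodes tend to overestimate TEER on larger inserts. If the gap remains, seed both formats from one suspension at equal cells per cm² and compare Lucifer yellow permeability. Matching permeability means the barrier is fine and you need a new TEER baseline.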